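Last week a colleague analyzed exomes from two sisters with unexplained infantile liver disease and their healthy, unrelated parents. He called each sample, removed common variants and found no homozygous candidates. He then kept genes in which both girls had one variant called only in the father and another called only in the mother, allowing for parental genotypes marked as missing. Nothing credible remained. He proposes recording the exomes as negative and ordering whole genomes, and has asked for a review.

The negative report is premature, because the search depended on both parents being called correctly. Allowing missing genotypes helps only partly. Near homopolymers and other simple sequence, slippage and ambiguous alignment can make a carrier appear homozygous reference, and the gene then vanishes without warning. Each pair offers two chances for this, so the fraction lost is about twice the miss rate per carrier.

He should redo the selection using only the sisters. Any gene in which they share two or more rare heterozygous coding or splice-region variants belongs on the list, even if it has never been tied to disease. He should then note whether each variant was called in the father, the mother, both or neither. Pairs split between the parents come first, but pairs with a variant of unknown origin stay in. The same new mutation arising twice is far less likely than an overlooked carrier, an artifact or a mosaic parent.

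The decisive work is to read the four alignments at every variant of unknown origin, whatever its quality scores. He should compare depth, alternate read counts, strand balance and neighboring indels. If a parent shows the daughters' pattern, inheritance is likely. If coverage is poor, the origin remains open. If unrelated samples show it too, he should suspect an artifact.

The list will be longer, with some pairs in cis. A pair fails on inheritance only when the reads say so, for example when a healthy parent clearly has both variants and penetrance is complete. A lone database homozygote next to a repeat should not disqualify it. Survivors need Sanger testing throughout the family, plus RNA analysis for suspected splice effects.

How often this rescues a diagnosis is unknown, as is whether joint genotyping would suffice. He can check his own data by counting solid shared variants lacking a parental call, within and outside repeats, and explaining each gene his filter removed. Deletions still need their own search, and alleles uncalled in the sisters will not be recovered.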